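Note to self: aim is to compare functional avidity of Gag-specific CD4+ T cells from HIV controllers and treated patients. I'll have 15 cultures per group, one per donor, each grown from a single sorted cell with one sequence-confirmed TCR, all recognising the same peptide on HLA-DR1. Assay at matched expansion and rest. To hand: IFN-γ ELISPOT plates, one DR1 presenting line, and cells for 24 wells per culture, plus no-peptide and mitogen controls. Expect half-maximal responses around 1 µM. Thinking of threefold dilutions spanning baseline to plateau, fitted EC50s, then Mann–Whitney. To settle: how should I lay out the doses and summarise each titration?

Twenty-four wells gives me either eight doses in triplicate or twelve in duplicate. At threefold spacing, eight doses cover about 2,200-fold, which is enough if every clone sits near 1 µM. But differences between clones are the point, and one shifted tenfold or more could lose its baseline or plateau. Twelve doses cover about 177,000-fold, and because the fit shares information across concentrations, duplicates sacrifice little.

Does the midpoint mean what I want it to? In a mixed culture, it could reflect the proportions of clones with different sensitivities. Here each culture has one confirmed TCR, so a single sigmoid is a reasonable description, with spots accumulating as more cells cross their activation threshold. Peptide, restriction and presenting line are shared, and matched expansion and rest limit differences in activation state. Cultures may differ in the fraction able to secrete IFN-γ, but fitting each its own plateau separates that from sensitivity.

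One culture per donor also means fifteen independent values per group, so Mann–Whitney is appropriate. A single clone represents its donor's repertoire noisily, which costs power without invalidating the comparison.

The practical risk is spot merging. A large share of a clonal culture can respond, and a crowded well would flatten the curve early and pull the EC50 down. Plating only a few hundred T cells per well, with presenting cells in constant excess, should keep the top countable.

I'll run twelve threefold dilutions in duplicate at that density, from 100 µM down to about 0.6 nM, leaving extra room at the low end for highly avid clones. For each culture I'll subtract the no-peptide background, fit a four-parameter logistic to spot counts against log concentration, and take log EC50 as the summary, treating any midpoint beyond the tested range as a bound. Those thirty values go into the two-sided Mann–Whitney test as planned, with the group shift reported as a fold difference and its confidence interval.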